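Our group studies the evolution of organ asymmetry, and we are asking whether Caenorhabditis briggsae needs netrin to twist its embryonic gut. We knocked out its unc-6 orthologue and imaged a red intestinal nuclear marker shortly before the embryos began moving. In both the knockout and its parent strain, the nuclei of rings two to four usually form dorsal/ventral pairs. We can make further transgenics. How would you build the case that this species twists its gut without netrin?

First find out whether the cells turn. In C. elegans netrin mutants, nuclei often lie dorsal and ventral although the cells remain left and right, making almost universal failure look minor. Your knockout could be doing the same. How often nuclei mislead in C. briggsae is uncertain, so compare nuclei and outlines in the same embryos if you can.

1. Give both strains an intestinal membrane reporter and a general membrane reporter in a second colour.
2. Establish timing and direction in the parent strain. C. elegans begins rotating near 340 minutes and is scored at about 395–440 minutes, but your window may differ.
3. Collect confocal stacks about every eight minutes, starting while each pair is still left/right, and stop when movement interferes.
4. Reslice across each ring. Use the four-cell int1 and the germ-cell-associated int5 to number the rings, checking that these landmarks hold in your species.
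5. Place the ventral midline at the ventral neurons and the dorsal midline at the hypodermis between the dorsal muscle quadrants.
6. Check that int2 has closed as a two-cell ring. Record three or four cells separately as failed intercalation.
7. Find both boundaries between the partners. Call rotation when both have moved the same way, leaving one cell roughly dorsal and one ventral. Call failure when they remain near the midlines. A single displaced edge or dorsal interdigitation does not qualify as rotation.
8. Record direction from the tracked identities. In C. elegans the right cell normally moves dorsally, clockwise from the anterior, whereas mutant int2 rings that turn usually go backwards.

Compare each ring with stage-matched parents, and verify that your scoring finds nearly universal int3 and int4 failure in C. elegans unc-6. Leave out the posterior rings, which these criteria do not cover. Netrin independence is supported if the knockout's cells turn as often as the parent's, and in the same direction.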